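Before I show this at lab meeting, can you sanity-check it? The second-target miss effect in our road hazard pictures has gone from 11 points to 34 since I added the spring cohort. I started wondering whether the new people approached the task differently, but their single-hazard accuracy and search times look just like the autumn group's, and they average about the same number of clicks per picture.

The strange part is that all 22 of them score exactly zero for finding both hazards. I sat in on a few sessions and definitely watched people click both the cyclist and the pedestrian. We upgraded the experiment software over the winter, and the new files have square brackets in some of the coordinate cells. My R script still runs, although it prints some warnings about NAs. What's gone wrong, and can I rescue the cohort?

This is almost certainly a parsing problem, and the cohort should be recoverable. The new software probably writes multiple clicks as a list, such as "[412, 876]", which R turns into NA when converting to numbers. Single clicks still parse, so only finding both hazards becomes impossible. Don't present the 34 yet.

1. Open a raw spring file in a text editor and find a trial with two clicks. If both coordinates are there but become NA in R, you have your answer.
2. Check whether the brackets hold x,y pairs or separate lists of x and y values. Import those columns as character, parse each nonempty cell with jsonlite::fromJSON, and reshape to one row per click.
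3. Plot the clicks over a few pictures, in case the upgrade also changed their order or units.
4. Rescore both cohorts. Autumn should still give 11 points, and about 20 spring trials scored by hand should match the script.
5. Make the script stop on unexpected NAs so that they can never count as misses.

If only one position per trial was saved, look in the software's native logs. Failing that, keep spring for single-hazard analyses only, and fix the logging before testing anyone else. If lab meeting comes first, show the autumn result and say spring is being rescored.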